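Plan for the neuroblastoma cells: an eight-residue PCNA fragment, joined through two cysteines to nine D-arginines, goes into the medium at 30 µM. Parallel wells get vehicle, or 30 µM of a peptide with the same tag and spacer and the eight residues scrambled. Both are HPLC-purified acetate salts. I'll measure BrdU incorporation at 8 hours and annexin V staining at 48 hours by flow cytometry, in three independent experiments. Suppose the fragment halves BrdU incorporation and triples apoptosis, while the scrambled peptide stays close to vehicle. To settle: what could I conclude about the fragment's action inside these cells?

Your two peptides start at the same concentration, with the same counterion, charge and composition. From the medium, each can stick to serum proteins or plastic, form disulfides, bind the cell surface, or remain trapped in endosomes. Could less of the scramble reach the nucleus, making a dose difference look like specificity? It would probably take a severalfold shortfall to turn such clear effects into almost nothing. Uptake is driven mainly by the identical arginine tag, and rearranging eight residues is unlikely to change it that much. Cargo cleavage could also differ, but both carry similarly exposed short sequences, so I would not expect that to dominate.

At the readout, dying cells might lower BrdU incorporation or be lost in washes. Measuring at 8 hours and gating on intact cells limits the first problem, while losing floating cells at 48 hours would tend to understate apoptosis, so collect them.

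You could reasonably conclude that the fragment inhibits DNA synthesis and promotes apoptosis in a sequence-dependent way, beyond any effect of the tag, spacer or acetate. That fits competition for PCNA's binding partners, although identifying that target, or showing that the replication defect causes the death, would need separate evidence.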